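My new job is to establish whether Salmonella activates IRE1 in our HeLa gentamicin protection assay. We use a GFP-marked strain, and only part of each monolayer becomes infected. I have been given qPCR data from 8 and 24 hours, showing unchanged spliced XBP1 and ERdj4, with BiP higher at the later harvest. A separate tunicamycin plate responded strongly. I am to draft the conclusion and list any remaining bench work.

A quick write-up would call IRE1 inactive, when all we know is that spliced XBP1 did not accumulate. IRE1 cleaves the message, but RTCB has to ligate it, and RTCB can fall sharply in these infections. Phosphorylated IRE1 can also reach JNK through TRAF2 without cleaving anything. ERdj4 just echoes splicing, BiP isn't specific to IRE1, and the tunicamycin plate contained no bacteria. Here is what I'll do.

1. I'll collect RNA and protein from infected and mock wells at 1, 4, 8 and 22 hours, with phosphatase inhibitors in the protein lysis buffer. The first harvest is vital, because phosphorylation can appear within an hour and then wane.
2. I'll blot phospho-IRE1 (Ser724) and total IRE1. My main result will be (phospho/total in infected cells) ÷ (phospho/total in mock at that hour). Knockdown will identify the band, and variation among replicates will set the threshold.
3. I'll measure RTCB protein, phospho/total JNK and XBP1 splicing at every harvest.
4. Since other pathways activate JNK, I'll compare independent IRE1 siRNAs with the kinase inhibitor KIRA6 (0.5 µM) and the RNase inhibitor 4µ8C (25 µM). A kinase-driven signal should survive only 4µ8C. I need the siRNAs because KIRA6 also dampens the RNase and has off-target effects.
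5. If phosphorylation and splicing conflict, I'll try tunicamycin on infected wells to test their splicing capacity. Sorting by GFP could reveal whether bystanders behave differently.
6. I'll score each time separately. Reproducibly higher phosphorylation, ideally with IRE1-dependent JNK signalling, means active IRE1, with splicing listed beside it. Increased IRE1-dependent splicing means an active RNase. Two flat readouts with working controls mean no detectable activation. Flat splicing without phosphorylation data, which is today's position, means undetermined.

I won't claim that phosphorylation proves cleavage, or blame RTCB without a rescue. This mismatch rests on one epithelial model and results elsewhere are mixed, so I have to see it here before asserting it.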